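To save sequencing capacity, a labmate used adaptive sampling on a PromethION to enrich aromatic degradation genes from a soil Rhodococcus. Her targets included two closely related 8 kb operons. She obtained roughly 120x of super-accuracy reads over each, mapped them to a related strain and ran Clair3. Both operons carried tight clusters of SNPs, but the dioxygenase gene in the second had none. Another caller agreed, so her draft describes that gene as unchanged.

Withhold "unchanged" until reads tied specifically to the second operon support it. Enrichment adds depth, but long, variant-rich copies can still trade reads during mapping. True alleles become diluted and go uncalled while coverage stays level. Most callers share this weakness, so agreement adds little, and correct calls nearby guarantee nothing.

She should first tabulate base counts along both operons. A true match gives almost uniform reference support. Mixtures well above the noise in her single-copy targets suggest misplaced reads, particularly if one allele belongs to the other operon.

Next she should run Medaka with the model matching her basecaller. Evidence that it recovers such variants is thin, so its answer needs a direct check.

For that check, she should select and count reads extending well into unique flanks, preferably on both sides, or assemble across each operon. She can then confirm that the mixtures vanish and compare each consensus with the reference. Persistent mixtures could mean extra copies or a mixed culture. Until then, the draft should say that no variants were called and the gene remains unresolved.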